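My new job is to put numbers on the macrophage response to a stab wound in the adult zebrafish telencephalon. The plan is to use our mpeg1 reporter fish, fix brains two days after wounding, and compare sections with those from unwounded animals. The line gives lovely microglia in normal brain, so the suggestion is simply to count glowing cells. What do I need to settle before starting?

Those lovely microglia only tell me about normal brain. I need the label to be equally complete around a wound, where the cells and their expression may be different. In adult zebrafish retina, mpeg1:mCherry covers every L-plastin⁺ cell in controls but misses macrophage-like ones in the first days after ouabain. The reason isn't known, and I can't assume a brain stab does the same. If it does, though, I'd lose cells from my wounded group only.

A co-stain costs little, so I'll put L-plastin and DAPI on every section. Any nucleus enclosed by L-plastin counts, glowing or not, and I'll record the reporter in its own column.

That lets me check the risk directly. With roughly three wounded and three unwounded fish at peak response, I'll work out what proportion of L-plastin⁺ cells lack reporter. Small, similar proportions would let me use reporter counts. A rise after wounding wouldn't prove the extras are macrophages, since they could be neutrophils, so I'll stain spare sections for Mpx.

My default will be to report leukocytes, reserving "macrophage" for what morphology or mfap4 can support.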